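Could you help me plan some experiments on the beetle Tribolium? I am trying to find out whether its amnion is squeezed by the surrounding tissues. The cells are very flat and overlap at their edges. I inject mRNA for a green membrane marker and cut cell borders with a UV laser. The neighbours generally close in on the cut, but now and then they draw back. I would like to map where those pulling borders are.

Before mapping them, check whether those shots struck nuclei. In overlapping flat cells, nuclei can lie under borders, and your marker cannot show their damage. Such hits correlate with outward movement in the fly amnioserosa, though that link needs testing in your beetle.

Co-inject a red histone marker and take stacks before and after firing. Deliberately aim some shots over nuclei and others clear of all nuclei, including the neighbours'. Score hits without knowing the movement, then compare directions. Map only outward responses with nuclei spared, and list your earlier ones as unexplained and possibly artefactual.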